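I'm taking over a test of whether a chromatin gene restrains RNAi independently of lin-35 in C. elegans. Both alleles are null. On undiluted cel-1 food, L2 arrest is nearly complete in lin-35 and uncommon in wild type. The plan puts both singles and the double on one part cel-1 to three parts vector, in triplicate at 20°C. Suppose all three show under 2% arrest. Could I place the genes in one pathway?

I'd be treating equal scores as equal sensitivity, with every score at the bottom of the scale. A readout that registers only after some threshold is crossed gives the same zero for a near miss as for no effect. And a strong response at full dose doesn't guarantee any response at a quarter of it, because the threshold may lie just underneath.

Here the hidden quantity is cel-1 knockdown. The clone's weakness in wild type suggests that even lin-35 probably achieves only just enough to arrest. On 25% food, the double could silence considerably better than either single and still grow up. I'd be claiming a shared pathway from an assay unable to show anything else, so that result would only tell me to adjust the dose.

Arrest in lin-35 can already be down to about 5% at two parts cel-1 to one part vector, which would make our planned food nearly threefold too dilute. With so little evidence on how that window varies, I should find it under our conditions. I'll equalize culture densities and titrate lin-35 at 100%, 85%, 75%, 67% and 50%. The strongest mixture giving roughly 5–20% arrest is the one to use: it is close to the floor, but extra sensitivity should lift the count. Then I'll run the double beside both singles on one batch, with vector controls, and ask whether it exceeds them both.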